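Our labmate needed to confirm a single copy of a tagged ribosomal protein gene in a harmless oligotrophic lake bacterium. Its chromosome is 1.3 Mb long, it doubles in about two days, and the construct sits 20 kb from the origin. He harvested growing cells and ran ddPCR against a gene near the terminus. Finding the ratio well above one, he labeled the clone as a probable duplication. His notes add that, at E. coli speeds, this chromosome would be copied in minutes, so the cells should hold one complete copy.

The review does not accept the duplication call, because it rests on a borrowed fork speed. This organism might spend many hours replicating, in which case a single copy near the origin could read about 1.5 despite the two-day doubling time. He should test that by measuring the native insertion site against the terminus gene in wild type at the same stage. He should then recount the construct against a single-copy gene within 10 kb, outside the homology arms and vector. Only a ratio reproducibly above the wild-type native site/neighbor baseline would suggest extra copies.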